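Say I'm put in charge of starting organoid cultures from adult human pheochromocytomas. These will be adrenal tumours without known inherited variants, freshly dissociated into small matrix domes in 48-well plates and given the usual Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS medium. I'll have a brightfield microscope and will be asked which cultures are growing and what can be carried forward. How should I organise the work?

Ordinarily I would focus on the dome, count what's in it and collect the gel, but that overlooks the place where these organoids appear. I should expect them outside the matrix, from around the second week or later. The cells inside often condense into a separate cluster, so a growing culture could look like one disappointing lump.

My unit of work will therefore be the well. I'll take edge-to-edge 4× images at seeding and every week, focusing from the plastic up through the gel. Using an unchanging size limit and ignoring starting aggregates, I'll score outer organoids, inner organoids and clusters individually. Medium changes mean slow suction from a bare area and a look at the liquid before it goes.

When passage comes, likely five to nine weeks in, I'll collect the liquid and a floor wash before dissolving the matrix, then look for stragglers. Nobody has established that the outside organoids can renew by themselves, and the cluster contains some chromaffin cells. I'll dissociate both and carry them forward together.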